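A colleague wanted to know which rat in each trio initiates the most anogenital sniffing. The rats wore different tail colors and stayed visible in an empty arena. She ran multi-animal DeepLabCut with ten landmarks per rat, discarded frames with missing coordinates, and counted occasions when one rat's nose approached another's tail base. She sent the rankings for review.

The discarded frames probably contain much of the sniffing, because multi-animal mode loses points and swaps identities during contact. Further labeling is unlikely to restore them. Retrain in single-animal mode (`multianimal=False`) with 30 body parts named by tail color, such as `red_nose` and `blue_tailbase`, so every point is always predicted. Label all three rats, including many encounters. On held-out contact frames, compare the share of all hand-labeled points each model gets right, then recompute the rankings from the better tracks.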